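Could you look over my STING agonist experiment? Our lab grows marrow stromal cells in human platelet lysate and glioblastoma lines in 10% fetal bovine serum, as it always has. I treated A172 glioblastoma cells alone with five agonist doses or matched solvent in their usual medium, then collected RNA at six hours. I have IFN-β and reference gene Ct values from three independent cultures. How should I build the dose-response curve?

A fold change depends on how stimulated the control cells already are. Platelet lysate can switch on interferon signalling in glioblastoma cells, which would call for moving them to fetal bovine serum and comparing baselines. Your A172 cells have always grown in that serum, and the lysate goes only to other cultures, so your solvent wells are suitable controls.

Subtract the reference Ct from the IFN-β Ct, then subtract the matching solvent value to obtain ΔΔCt. Plot 2^(−ΔΔCt) against log dose, showing all three cultures, and fit the curve as usual.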